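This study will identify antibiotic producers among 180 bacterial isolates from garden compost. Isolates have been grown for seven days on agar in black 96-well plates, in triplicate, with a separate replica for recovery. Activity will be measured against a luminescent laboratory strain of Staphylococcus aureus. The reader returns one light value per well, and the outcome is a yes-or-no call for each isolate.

The customary agar overlay can miss producers, because poorly diffusing antibiotics spare a rim of reporter cells whose glow dominates the well total. We will therefore add the reporter in 100 µL of nutrient broth at 5 × 10^5 CFU/mL and read after 24 and 48 hours at 30°C. A well will count as positive only at or below the mean of reporter-free blanks plus four standard deviations. Partial dimming will count as negative, since competition alone can cause it. Known producers and nonproducers will verify the cutoff, and hits will be confirmed independently.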